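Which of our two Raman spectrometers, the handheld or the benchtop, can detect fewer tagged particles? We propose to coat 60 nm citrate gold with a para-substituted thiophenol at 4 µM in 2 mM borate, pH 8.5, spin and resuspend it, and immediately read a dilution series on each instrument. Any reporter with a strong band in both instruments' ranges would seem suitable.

Start with the source of the counts. For dilute, dispersed particles, the signal is S = kNq, where k is the instrument response, N is the particle concentration and q is the signal per particle. With blank noise s, the detection limit is approximately 3s/(kq).

Two instruments therefore give S₁/S₂ = (k₁/k₂)(N₁q₁)/(N₂q₂). This reduces to the instrument ratio only if Nq is the same for both readings. Aggregation undermines that condition, because contact between particles changes q and settling lowers N. A strong band gives no protection against either.

Under the proposed conditions, the para group determines whether aggregation occurs. Amino and hydroxy precipitate the gold completely, although both are polar, and with methoxy you should expect to lose about four fifths of the plasmon absorbance after centrifugation. All three donate electrons, with Hammett constants σp below about −0.2. Above that boundary, freshly coated particles stay dispersed.

It follows that σp must be considered first, giving a shortlist of nitro, cyano and trifluoromethyl, and spectral range second. Cyano's 2225 cm⁻¹ band lies beyond some handheld instruments, so prepare one nitro-coated batch and compare detection limits at 1336 cm⁻¹.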